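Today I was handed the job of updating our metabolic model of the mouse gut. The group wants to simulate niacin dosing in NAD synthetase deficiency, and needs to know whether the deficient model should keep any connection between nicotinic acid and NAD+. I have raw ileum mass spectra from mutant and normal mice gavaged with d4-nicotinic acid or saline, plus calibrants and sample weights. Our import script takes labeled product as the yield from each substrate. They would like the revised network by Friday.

Before running the script, I should ask which atoms each route delivers. The standard pathway delivers the ring. But nicotinic acid also forms a riboside, NAR, and BST1 can swap its base for endogenous nicotinamide. The product, nicotinamide riboside (NR), bypasses the synthetase. Along that branch only the ribose travels onward, and my tracer doesn't mark ribose. The script could assign zero yield to a working route, and every simulation would inherit the mistake.

So what I need most is the absolute gain over saline. I'll pull NAD+ M+0 through M+4, correct for natural abundance, and express everything per milligram of ileum. I must include M+3, where most retained rings land after losing a deuterium to redox cycling. For each genotype, I'll take the dosed average minus the saline average for total, unlabeled, and labeled NAD+, with confidence intervals. A convincing total gain in mutants means the model must allow a response, however little label appears.

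Choosing the reaction takes more evidence, so I'll also pull NAR, NR, and nicotinamide isotopologues. If the unlabeled gain roughly equals the total, with labeled NAR and unlabeled NR both elevated, I'll add an exchange step that consumes nicotinamide and releases nicotinic acid. If the intermediates don't move, I'll mark the mechanism unknown and keep reduced consumption as an alternative.

I have two checks to make. Normal mice should show a mostly labeled gain, or I need to question the tracer. And if nicotinamide itself is labeled, I can't assign all labeled NAD+ to direct incorporation.

I shouldn't copy this branch into every organ or assume it matters at dietary intake. Its support is slim and comes from large oral doses. With a Km for NAR near 2.5 mM, BST1 should run slowly when NAR is scarce. I'll mark the enzyme assignment provisional until someone tests whether also deleting BST1 removes the response.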